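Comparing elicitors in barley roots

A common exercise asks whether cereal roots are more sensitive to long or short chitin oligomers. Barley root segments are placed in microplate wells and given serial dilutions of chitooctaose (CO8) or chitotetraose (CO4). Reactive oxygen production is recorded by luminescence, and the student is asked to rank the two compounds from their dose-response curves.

A direct ranking assumes that each compound survives the assay. However, root chitinases cut CO8 into shorter, weaker elicitors, so its wells may soon contain a mixture. On Medicago roots, about half can vanish in 10 minutes. Washing cannot be relied on, since living tissue replaces the enzymes.

To limit cleavage, incubate rested segments in 1 mM acetazolamide for 30 minutes, and supply this chitinase inhibitor again at 1 mM with every oligomer dose. Prepare matching curves without inhibitor at the same pH and solvent concentration. Correct each curve with its own elicitor-free blank, fit independent maxima, and report all EC50 values. Protected curves should better represent perception, while unprotected curves describe the natural response including digestion.

Neither the rate of loss nor the inhibitor's effectiveness should be assumed for barley. Follow CO8 in timed bath samples by MALDI-TOF mass spectrometry under both conditions, and omit the inhibitor if loss is negligible. Acetazolamide also acts on carbonic anhydrases, so test for unrelated effects using flg22 and tissue-free peroxide luminescence.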